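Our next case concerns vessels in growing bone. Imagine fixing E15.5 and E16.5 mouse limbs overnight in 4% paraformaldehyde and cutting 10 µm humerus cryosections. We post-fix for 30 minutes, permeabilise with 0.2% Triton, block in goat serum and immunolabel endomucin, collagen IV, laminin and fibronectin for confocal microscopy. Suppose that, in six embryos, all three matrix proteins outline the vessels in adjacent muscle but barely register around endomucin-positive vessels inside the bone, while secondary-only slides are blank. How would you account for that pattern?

Suppose we read this as missing basement membrane and turn out to be wrong. Which step would have fooled us? Blank secondary-only slides say nothing about false negatives, and bright muscle vessels show only that the antibodies work in muscle. We would need something that hides or removes the antigens specifically inside bone.

Overnight fixation plus post-fixation could mask matrix epitopes. But the muscle received the same treatment, and fixative reaches it first. Masking would have to erase three different proteins inside the bone while sparing all three next door, which is unlikely.

Mineral is a more local suspect, since it could block antibodies or tear the tissue during cutting. At E15.5 to E16.5, though, mineralisation is modest and lies mainly in the collar and calcified cartilage. Our 10 µm sections cut the vessels open, and endomucin staining shows that their walls are present and reachable. Endomucin is mainly luminal, so it is an imperfect check on the outer surface, but mineral would have to seal that surface around nearly every newly arrived vessel in six embryos. That is a stretch.

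We therefore account for the pattern as a real difference between vascular beds. Vessels inside the growing bone have little or no conventional basement membrane, and little associated fibronectin, at these stages, whereas muscle vessels have both. That fits rapidly invading, remodelling, sinusoid-like vessels, although these images cannot distinguish low deposition from rapid degradation.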